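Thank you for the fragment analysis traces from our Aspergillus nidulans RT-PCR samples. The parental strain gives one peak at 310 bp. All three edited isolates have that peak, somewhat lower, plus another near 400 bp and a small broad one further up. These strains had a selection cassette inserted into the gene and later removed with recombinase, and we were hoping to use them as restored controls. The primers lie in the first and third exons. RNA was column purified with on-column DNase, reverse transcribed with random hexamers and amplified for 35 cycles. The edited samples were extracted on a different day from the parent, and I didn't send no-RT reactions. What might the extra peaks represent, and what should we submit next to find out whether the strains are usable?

The 400 bp peak is most likely transcript retaining one intron plus the recombinase scar. If the cassette sat in an intron, a typical 55 bp intron plus a 34 bp site fits well. Such short introns may splice poorly with a scar, even with intact splice signals, though this varies and needs checking. The broad peak is probably a heteroduplex of the two products. Genomic carryover is less likely, as it would include both introns and the scar.

Extract parent and isolates together, then submit:

- RT-PCRs at 25 to 28 cycles, with no-RT and genomic DNA controls. Heteroduplexes should fade, and only DNA contamination survives without RT.
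- Both gel-purified bands and the genomic product for Sanger sequencing.
- cDNA for qPCR across the affected exon junction, since endpoint peak heights aren't quantitative.

Use the strains only if correctly spliced RNA and protein or activity match the parent. Otherwise, restore the locus scarlessly, or rebuild with the cassette just upstream of the start codon and retest after excision.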